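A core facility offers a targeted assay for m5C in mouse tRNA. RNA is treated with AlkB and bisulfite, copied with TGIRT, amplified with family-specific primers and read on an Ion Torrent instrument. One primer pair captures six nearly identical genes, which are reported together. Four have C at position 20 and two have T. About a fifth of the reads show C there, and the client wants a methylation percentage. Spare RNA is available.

**1. Why might this signal contain no m5C?**

The T genes may produce RNA with a modified uridine, probably acp3U, at position 20. It survives AlkB, and TGIRT often inserts G opposite it, so the read shows C. The error is already in the cDNA before amplification or sequencing. Shared primers pool genes just as a clustered reference does.

**2. Should the facility divide by the share of C transcripts?**

Not without checking. Retention is approximately f·m + (1−f)·e, where f is that share, m is its conversion-resistant fraction, and e is how often U transcripts read as C. Dividing by f assumes that e is negligible and otherwise magnifies the false signal.

**3. What would justify reporting a percentage?**

Prepare untreated and AlkB-only amplicons. Assign reads to genes using differences outside position 20, then measure f and e in the AlkB-only sample. Report m5C only if retention persists in bisulfite reads assigned to C genes or clearly exceeds (1−f)·e. Otherwise, exclude the site as probable misincorporation. Identifying acp3U itself would require independent evidence, such as mass spectrometry.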